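When does a drug's effect exaggerate its target's importance? JNJ303 blocks a mammalian cardiac potassium current and lengthens the electrical beat of zebrafish hearts. Yet it barely blocks the fish channel, so another target is probably responsible and the potassium current gets undeserved credit.

GsMTx-4 shrinks blood clots and is used to measure the contribution of force-sensitive channels. It also inhibits an ATP receptor that helps clots grow, so comparison with solvent alone counts both actions. In each case, an unintended effect is booked to the intended target.

**Exercise**

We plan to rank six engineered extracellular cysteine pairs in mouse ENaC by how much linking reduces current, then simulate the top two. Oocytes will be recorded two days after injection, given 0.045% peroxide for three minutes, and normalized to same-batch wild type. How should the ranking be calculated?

**Solution**

Again, one reagent's total effect is assigned to one reaction, so any second inhibitory reaction swells the score. Peroxide corresponds to the drugs, linking to their advertised action, and lone engineered cysteines to the overlooked targets. An easily damaged site could outrank an important contact.

Peroxide can strongly inhibit ENaC through one unpaired cysteine, and DTT does not undo this. Wild type cannot reveal it. Add both single mutants for every pair, and try 1 µM copper sulfate for about 40 seconds, which can link without inhibiting controls. Evidence covers only one pair, so confirm at each site that the change is specific to the double, survives washing and reverses after one minute of 10 mM DTT. Using the cleaner reagent, calculate R as amiloride-sensitive current after divided by before, and rank by 1 − R_double × R_wildtype / (R_single1 × R_single2).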